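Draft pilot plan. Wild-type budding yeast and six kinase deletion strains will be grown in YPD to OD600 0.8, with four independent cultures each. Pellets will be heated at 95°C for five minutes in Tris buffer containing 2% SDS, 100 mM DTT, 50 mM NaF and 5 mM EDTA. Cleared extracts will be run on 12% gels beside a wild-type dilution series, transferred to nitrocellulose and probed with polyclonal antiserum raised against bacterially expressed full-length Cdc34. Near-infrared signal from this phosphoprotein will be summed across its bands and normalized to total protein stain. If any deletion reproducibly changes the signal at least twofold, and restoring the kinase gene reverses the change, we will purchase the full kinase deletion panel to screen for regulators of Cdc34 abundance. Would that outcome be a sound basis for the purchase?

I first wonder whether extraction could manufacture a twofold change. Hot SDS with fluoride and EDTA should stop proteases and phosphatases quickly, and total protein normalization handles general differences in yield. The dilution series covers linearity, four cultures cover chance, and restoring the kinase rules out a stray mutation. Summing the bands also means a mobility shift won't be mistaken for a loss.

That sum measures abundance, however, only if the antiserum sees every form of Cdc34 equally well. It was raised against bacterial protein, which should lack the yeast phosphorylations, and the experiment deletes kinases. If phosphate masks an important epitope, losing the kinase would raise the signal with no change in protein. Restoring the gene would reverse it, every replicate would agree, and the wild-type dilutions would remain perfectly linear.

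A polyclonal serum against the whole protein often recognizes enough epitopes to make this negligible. How much masking would it take to pass this particular threshold? To double the signal, phosphate would have to block at least half of all antibody binding in wild type. Even an epitope responsible for half the binding would need to be phosphorylated on essentially every molecule, completely hidden by that phosphate, and wholly dependent on the deleted kinase. I would take that seriously with an antibody against a single peptide. This serum was raised against full-length Cdc34, and nothing in the plan suggests such a coincidence.

The same fact settles any worry about how well phosphorylation survives the hot extraction. I am measuring the polypeptide, so a molecule that loses a phosphate is still recognized, and if it moves to another band it is still included in the sum.

A rescued change could be indirect, perhaps arising from slower growth or an altered cell cycle. That would still be a kinase affecting Cdc34 abundance, which is what the screen is meant to find, and the mechanism can be worked out afterward.

So yes, a reproducible twofold change that reverses when the kinase is restored would be a sound basis for the purchase. I would run the pilot as drafted and buy the panel on that result.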